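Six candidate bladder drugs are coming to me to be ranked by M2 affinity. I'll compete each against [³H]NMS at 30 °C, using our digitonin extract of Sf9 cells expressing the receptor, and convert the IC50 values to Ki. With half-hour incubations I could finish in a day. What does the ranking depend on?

Every Ki conversion assumes equilibrium, and half an hour won't deliver it. NMS binding here crests near 20 minutes, then sinks to a level that lasts from 9 to 21 hours, which continuing inactivation wouldn't produce. Dissociation is single-exponential regardless, so half-lives alone can't set my timing.

I'll start with 15 hours and measure the NMS Kd then too. Since competitors can slow equilibration, I'll follow binding through 21 hours with and without each drug, longer if it is still moving. Then I'll rank the compounds from plateau readings.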